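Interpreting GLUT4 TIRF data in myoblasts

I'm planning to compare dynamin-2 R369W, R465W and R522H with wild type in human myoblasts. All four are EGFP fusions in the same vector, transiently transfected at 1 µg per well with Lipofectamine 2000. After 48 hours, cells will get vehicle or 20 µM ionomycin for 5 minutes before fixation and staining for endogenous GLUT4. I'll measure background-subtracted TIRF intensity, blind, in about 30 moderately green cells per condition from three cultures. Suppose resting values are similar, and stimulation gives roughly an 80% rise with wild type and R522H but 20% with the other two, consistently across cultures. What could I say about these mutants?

With similar resting values, a rise of 20% against 80% means that two mutants retain about a quarter of the wild-type response. One possible explanation is unequal expression, since equal DNA does not guarantee equal protein. However, the shared vector and selection of moderately green cells limit this, and a large, consistent mismatch in just two constructs would be needed. Comparing recorded EGFP intensities can confirm the match.

Ionomycin at 20 µM could also alter cell shape or adhesion, moving GLUT4 relative to the evanescent field. Shared effects would not explain the difference, so those two mutants would need markedly different contact with the glass after only five minutes. That is less likely than altered trafficking, and should show in the EGFP footprints.

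The readout does limit the wording. TIRF detects GLUT4 within roughly 100 to 200 nm of the coverslip, including unfused vesicles, and a fixed endpoint reflects both arrival and removal. This leaves the difference intact but its mechanism open.

The supported conclusion is that R369W and R465W, expressed alongside endogenous dynamin-2, strongly blunt ionomycin-evoked GLUT4 accumulation at or near the plasma membrane, without evidently changing resting levels. This is consistent with a dominant impairment of calcium-triggered translocation. R522H behaves like wild type in this assay, although it could be defective in others. Both affected substitutions lie in the middle domain, whereas R522H lies in the PH domain, which is suggestive rather than a general rule. Claiming a specific fusion defect would require a surface-exposure or live exocytosis assay.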